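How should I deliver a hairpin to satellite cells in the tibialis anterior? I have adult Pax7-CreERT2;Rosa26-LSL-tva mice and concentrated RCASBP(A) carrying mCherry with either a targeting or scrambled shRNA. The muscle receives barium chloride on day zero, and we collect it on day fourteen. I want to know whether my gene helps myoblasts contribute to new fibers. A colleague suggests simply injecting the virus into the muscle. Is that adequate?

Yes, local injection suits this experiment.

Delivery needs more thought when the question is whether a gene keeps satellite cells quiescent. Injuring the muscle to help RCAS then causes the very activation being measured. In that setting, three daily tail-vein doses of concentrated virus can label enough cells in untouched muscle, with controls over 95% Pax7+ and under 5% MyoD+ at three weeks. Labs have had mixed success with that route, so it needs a pilot.

Your muscle receives barium chloride, and your question concerns the repair that follows. There is no resting state to preserve, and the cells will be dividing, which is what RCAS prefers. Proceed in the ordinary way.

1. Finish tamoxifen several days before injury, so that satellite cells already display TVA.
2. Injure all groups identically under your approved animal protocol.
3. Inject virus into the injured muscle around days two to three, when myoblasts are proliferating strongly. Match volume and titer between the two stocks.
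4. Include injured, injected mice lacking TVA. Damaged tissue can autofluoresce, and these animals define your background.
5. Collect a pilot group around day five. Check that labeling is sufficient and comparable between stocks, and confirm knockdown in sorted mCherry+ cells.
6. Fix the remaining muscles on day fourteen, and image mCherry with laminin, Pax7 and a nuclear stain.
7. With the groups blinded, count labeled fibers with central nuclei, measure their areas, and count the labeled single cells that remain. Compare groups using one value per mouse for each measure.

Expect plenty of MyoD early and many red fibers later in your controls, since both belong to normal regeneration. Fewer or smaller red fibers after knockdown would support a role in repair. That could reflect proliferation, survival or differentiation as well as fusion, so examine the early samples before naming a mechanism, and confirm the effect with a second hairpin.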